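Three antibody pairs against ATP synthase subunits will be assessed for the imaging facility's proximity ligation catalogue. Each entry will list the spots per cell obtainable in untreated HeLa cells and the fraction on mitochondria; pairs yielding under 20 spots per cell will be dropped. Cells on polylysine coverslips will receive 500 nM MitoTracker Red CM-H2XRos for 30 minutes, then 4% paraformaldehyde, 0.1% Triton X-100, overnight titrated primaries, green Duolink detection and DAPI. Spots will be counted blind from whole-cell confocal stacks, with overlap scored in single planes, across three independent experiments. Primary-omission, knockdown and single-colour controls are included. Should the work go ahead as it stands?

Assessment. The catalogue needs counts that another user could reproduce in untreated cells, together with a credible location for those spots. Access to the target is the first consideration, since ATP synthase lies in the inner membrane with its catalytic head facing the matrix. Paraformaldehyde followed by Triton ordinarily opens this compartment to antibodies. A pair that performs poorly under such standard preparation, after titration, is reasonably judged a poor catalogue reagent, and the omission and knockdown controls address false signal.

Optical crowding could merge amplification products along mitochondria and understate high counts. It would matter mainly far above 20 spots per cell, so it is unlikely to reject a good pair. Whole-cell stacks avoid sampling only part of the cell, while single-plane scoring avoids overlap created by projection. Some products will sit just beside their mitochondrion because of their size, but this affects all three pairs similarly.

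Retention and separation of the counterstain also look sound. The reduced dye is oxidised in living cells, accumulates in mitochondria and is anchored through its chloromethyl group, so it should survive detergent and overnight incubation. Red emission is separable from green detection, and the single-colour controls will reveal bleed-through.

That anchoring leaves one question, because dye-loaded cells are standing in for untreated ones. At 500 nM, a thiol-reactive cation concentrates in the very compartment holding the epitopes, and could alter them or perturb mitochondrial structure before fixation. A thirty-minute exposure is within ordinary use, so a large effect is not expected, but any loss would feed directly into an absolute cutoff and would be shared by the knockdown comparison. The green-only controls already provide the material needed to see it.

The work should go ahead, with fairly high confidence. The one precaution is to count each pair's dye-free single-colour coverslips alongside the stained ones, using the dye-free figure for the listed yield and the cutoff if they differ. The stained cells still supply the mitochondrial fraction.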